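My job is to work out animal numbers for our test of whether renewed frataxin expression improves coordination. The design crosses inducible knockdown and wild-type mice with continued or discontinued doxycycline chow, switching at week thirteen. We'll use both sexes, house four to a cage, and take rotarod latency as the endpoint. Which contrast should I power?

Before calculating, I notice that one factor bundles gene recovery with the end of a drug treatment. If a drug hurts mainly the vulnerable, stopping it produces a genotype-specific benefit all by itself.

Doxycycline suppresses mitochondrial translation, and our knockdowns could be just such vulnerable animals. I might power the interaction beautifully and still report drug relief as frataxin rescue. Support for this is thin and varies by lab, so I need groups that check it.

I'll power a different contrast: shRNA-resistant frataxin AAV against empty vector, with doxycycline unchanged in both. That means reserving mice for a pilot to find near-normal expression without cardiac overload, then randomizing after deficits appear and following for twelve weeks. Withdrawal stays as a comparison, with extra animals for early protein measurements. Since its effect may be inflated, I'll size the vector groups for the smallest worthwhile improvement.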